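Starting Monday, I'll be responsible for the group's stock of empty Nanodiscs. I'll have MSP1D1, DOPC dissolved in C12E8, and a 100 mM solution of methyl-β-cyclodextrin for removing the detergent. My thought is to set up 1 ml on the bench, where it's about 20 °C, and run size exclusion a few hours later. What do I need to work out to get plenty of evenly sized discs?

My instinct is that DOPC is far above its phase transition, so any convenient temperature should do. That reasoning fails for this way of removing C12E8. Cooler mixtures give fewer discs with a wider size distribution, and the peak after ten minutes sits lower, broader and earlier. Hours on the bench would buy me nothing over a short spell at 30 °C, where the yield plateaus in roughly ten minutes. So the main thing I need is a water bath. Going to 40 °C looks slightly more effective, but I'll stay at 30 °C as a precaution against denaturation.

I'll use 33 lipids per scaffold and count all the detergent, especially what comes with the lipid. Percent C12E8 (w/v) times 18.6 gives mM, and I'll match that mole for mole with cyclodextrin, since excess reduces empty-disc yield.

On Monday I'll prewarm for 5 minutes, add the cyclodextrin, mix promptly and allow 15 minutes at 30 °C. Then I'll spin for 20 minutes at 100,000 × g and run the detergent-free column, both at 4 °C.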